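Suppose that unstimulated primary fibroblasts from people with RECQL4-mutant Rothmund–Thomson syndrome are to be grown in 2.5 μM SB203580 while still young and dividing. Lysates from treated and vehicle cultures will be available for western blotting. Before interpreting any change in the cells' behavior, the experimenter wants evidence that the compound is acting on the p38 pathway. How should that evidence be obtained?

Most people would first look for a drop in phospho-HSP27 (Ser82), reasoning that p38 activates MK2 and MK2 phosphorylates HSP27. But a phosphoprotein band reflects the balance of everything adding and removing that phosphate. It reports on an inhibitor only if the inhibitor appreciably changes that balance. In these cells, at this dose, phospho-HSP27 holds steady although activated MK2 disappears. Phospho-p38 is no replacement, as it rises with treatment.

The useful measurement therefore lies between the two. Phosphorylation by p38 slows MK2 in a gel, so an antibody against total MK2 displays an activated form above the resting form. Reducing p38 activity should deplete the upper band while preserving the lower. The procedure follows from this.

1. Grow each strain in DMSO and in 2.5 μM SB203580, renewed daily, and harvest while the cells are young and cycling.
2. Blot for total MK2. Require a doublet in the DMSO lane, since a band absent from the control cannot be shown to disappear.
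3. Exclude a doublet made merely of isoforms. The activated band should intensify after 45 minutes in 30 μM anisomycin and vanish from phosphatase-treated lysate.
4. Score loss of that band, with the lower one retained, as drug action. If it remains, check the compound and its dosing.

Why HSP27 stays phosphorylated is unsettled. A route independent of p38 and MK2 might be responsible, or pathway activity too slight to give a visible MK2 band might suffice. Band loss therefore cannot establish complete inhibition.

The four steps hold under either explanation. Only if residual activity would alter your conclusion is more needed. Find a dose of VX-745, starting at 1 μM, that blocks anisomycin-induced HSP27 phosphorylation in normal cells. Then compare phospho-HSP27 relative to total HSP27 in replicate patient cultures after three days in DMSO, SB203580 or both inhibitors. A drop only with both suggests partial inhibition, so repeat key experiments with the pair. Persistence favors an independent route without proving full blockade.

In either case, more SB203580 would risk inhibiting kinases such as JNK, so hold the dose and judge it by MK2.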